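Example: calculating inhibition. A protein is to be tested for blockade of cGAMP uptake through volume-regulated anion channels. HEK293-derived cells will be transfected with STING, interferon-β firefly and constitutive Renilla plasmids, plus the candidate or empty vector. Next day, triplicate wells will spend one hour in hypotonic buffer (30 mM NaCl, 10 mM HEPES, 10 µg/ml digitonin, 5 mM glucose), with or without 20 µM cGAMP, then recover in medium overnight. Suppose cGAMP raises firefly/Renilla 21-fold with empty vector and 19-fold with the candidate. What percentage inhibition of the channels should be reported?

Let's start with the tempting calculation. Subtracting baseline, we get responses of 20 and 18, or 10% inhibition. If we later learned that the candidate was an excellent channel blocker, which step would have misled us?

We would look at how cGAMP got in. Hypotonic swelling opens volume-regulated anion channels, but our buffer also contains 10 µg/ml digitonin. This binds cholesterol and perforates the plasma membrane, and it is routinely used at this concentration to deliver cGAMP directly into cells. With an hour's exposure to 20 µM cGAMP, we should expect that route to dominate, so even complete channel blockade could leave the response nearly intact.

Our controls would still look fine. The wells without cGAMP establish baseline, empty vector shows that STING responds, and Renilla normalises expression. None identifies the entry route.

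We therefore cannot report a percentage inhibition of the channels. The 10% is only a small reporter difference in permeabilised cells, and it does not show that the candidate is inactive. We should repeat without digitonin, use a subsaturating cGAMP dose, and confirm channel dependence with LRRC8A knockout cells. We can keep digitonin delivery as a separate control for effects downstream of entry.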